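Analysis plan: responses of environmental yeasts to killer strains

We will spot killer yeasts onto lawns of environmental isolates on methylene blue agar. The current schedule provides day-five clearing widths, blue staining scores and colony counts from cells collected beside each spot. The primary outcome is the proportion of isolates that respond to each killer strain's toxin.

All three scheduled measurements detect inhibition or death, whereas the outcome covers any response. An isolate can be negative on all three yet later form a raised white halo rich in elongated cells. We will therefore add these steps.

1. Each killer will be spotted alongside its toxin-cured derivative, where one is obtainable.
2. Plates will be kept beyond day five, with the endpoint set by a known halo-forming pair, because timing is poorly established. White or raised rings will be scored separately.
3. We will count elongated and normal cells, using a fixed shape criterion, from the ring or spot margin, the control margin and distant lawn.
4. Elongated-to-normal ratios will be compared across about ten independent replicates, using Welch's t-test if variances differ.

Inhibition, death and morphology will be reported separately. A halo will be attributed to toxin only if the matched cured derivative lacks it. "No response detected" will require all three to be absent after extended incubation with working controls. Negatives lacking late readings or microscopy will be labeled "no killing detected; morphology not assessed."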